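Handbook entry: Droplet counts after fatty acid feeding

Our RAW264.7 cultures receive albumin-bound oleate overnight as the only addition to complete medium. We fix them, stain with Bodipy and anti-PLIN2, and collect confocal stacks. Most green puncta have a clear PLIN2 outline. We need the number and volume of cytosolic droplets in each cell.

Count the PLIN2-ringed puncta as droplets.

1. Confirm the feed from your notes. Rings can surround endolysosomal lipid after loading with cholesteryl hemisuccinate-enriched LDL, although laboratories disagree and anyone using it should check with LAMP-2. These cells received only oleate, which is esterified at the endoplasmic reticulum without needing lysosomal digestion.
2. Segment the Bodipy objects and keep those with rings, because PLIN2 is a useful droplet marker when lysosomal processing is intact.
3. Report number and summed volume per cell, since droplets can grow without multiplying. No extra stain is needed.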